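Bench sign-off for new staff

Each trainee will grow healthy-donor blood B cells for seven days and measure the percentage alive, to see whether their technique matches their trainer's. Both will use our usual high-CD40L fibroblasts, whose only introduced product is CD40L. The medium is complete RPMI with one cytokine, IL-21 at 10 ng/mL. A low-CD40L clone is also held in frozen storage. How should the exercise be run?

1. Seed the usual high-CD40L feeders at 4,000 per well a day ahead. This clone gives poorer B-cell survival than the low one when IL-4 accompanies IL-21. Neither the medium nor the feeders supply IL-4 here, and without it viability is similar on both.
2. Add 1,000 B cells per well from one shared preparation, so that both operators start alike.
3. Replace half the medium on days 3 and 5 to renew nutrients and IL-21.
4. Count live and dead cells on day 7, and compare the trainee's viability directly with the trainer's for sign-off.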